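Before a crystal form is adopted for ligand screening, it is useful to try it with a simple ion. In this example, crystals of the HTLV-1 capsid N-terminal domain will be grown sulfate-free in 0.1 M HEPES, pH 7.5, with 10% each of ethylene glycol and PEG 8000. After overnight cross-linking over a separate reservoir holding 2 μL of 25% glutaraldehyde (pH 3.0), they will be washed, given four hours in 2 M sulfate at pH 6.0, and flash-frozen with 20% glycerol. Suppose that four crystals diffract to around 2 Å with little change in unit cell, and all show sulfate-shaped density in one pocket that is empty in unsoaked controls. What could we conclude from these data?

X-ray density reports electrons that occupy the same position in many unit cells. Dissolved sulfate, even at 2 M, contributes only to the diffuse solvent background. If nothing bound, the pocket would look much like the control, perhaps with rearranged waters, and would not show a strong tetrahedral feature in four separate crystals.

One concern is that cross-linking or concentrated salt could block the pocket or disorder the lattice. Glutaraldehyde reacts mainly with lysines, which often line anion sites, and an abrupt salt change can crack crystals. However, those failures would produce poor diffraction or missing density. Diffraction to around 2 Å, a nearly unchanged cell and an occupied pocket show that neither was severe enough to matter here.

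A second question is whether something else could resemble sulfate. HEPES has a tetrahedral sulfonate group, but it was present during growth and left the control pocket empty. Glycerol, ethylene glycol and glutaraldehyde adducts are lighter and differently shaped, and an adduct would be continuous with a side chain. At this resolution, a compact tetrahedron with a heavy centre and sensible hydrogen bonds is much better explained by the sulfate added in large excess. A sulfur anomalous peak would provide further confirmation, although the assignment is reasonable without it.

The data therefore support the conclusion that sulfate enters these cross-linked crystals and binds at a reproducible, accessible site under the soak conditions, and that the crystal form tolerates the treatment. It is reasonable to take it forward into ligand-soaking trials. Occupancy at 2 M and pH 6.0 does not establish tight binding or a physiological role, and access for larger ligands and tolerance of their solvents will need to be established in those trials.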